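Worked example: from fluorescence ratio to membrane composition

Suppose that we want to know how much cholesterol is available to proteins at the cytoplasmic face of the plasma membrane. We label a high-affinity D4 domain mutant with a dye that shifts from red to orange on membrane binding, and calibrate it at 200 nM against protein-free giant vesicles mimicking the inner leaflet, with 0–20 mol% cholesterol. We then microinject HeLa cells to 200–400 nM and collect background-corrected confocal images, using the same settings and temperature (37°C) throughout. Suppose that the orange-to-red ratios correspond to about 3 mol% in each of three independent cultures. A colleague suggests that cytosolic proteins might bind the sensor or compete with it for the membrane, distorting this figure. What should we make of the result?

Let's start by counting molecules, all roughly. A 2 pL cell at 300 nM holds about 400,000 sensors. Its plasma membrane, at around 2,000 µm², has some three billion inner-leaflet lipids, so 3 mol% means about 100 million cholesterol molecules. We have hundreds per sensor, so the probe will neither exhaust the cholesterol nor carpet the membrane. Well below surface saturation, bound and free sensor also scale together, making the ratio fairly tolerant of the twofold range in dose. Diffusion across the cell takes seconds, so delivery is not limiting.

Now we put the colleague's proteins alongside. Cytosolic protein totals a few millimolar, about ten thousand times the sensor concentration, so weak binding is conceivable. But to hide a true 6 mol% on a roughly proportional calibration, it would have to sequester about half the sensor, and to hide 30 mol%, about nine tenths. D4 is a small, soluble bacterial domain with no obvious cytosolic partner, and abundance alone does not establish that much binding. If a protein instead buried the dye and turned it orange, we would expect diffuse cytoplasmic signal, which our images can distinguish from a membrane rim.

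What about competition? Even ten million membrane-bound proteins at 20 nm² each would cover only about a tenth of the surface. Allowing for transmembrane proteins, we might lose tens of percent of the area, which could shift the estimate by around one mol% but would hardly change its scale. Moreover, cholesterol that other proteins hold or cover is unavailable to an incoming protein, and availability is what we set out to measure.

We should therefore accept about 3 mol% as a reasonable estimate of available inner-leaflet cholesterol, expressed relative to our vesicle standards. Cytosolic interference is unlikely to overturn it. The figure does not measure total leaflet cholesterol, which also includes sterol the sensor cannot reach.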